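Cold storage keeps material more reliably than it keeps what the material can do. Take the spores of microsporidia, tiny parasites of nematode worms. After time in the freezer, they can still infect a very susceptible species, yet miss one that fresh spores infect. Storage probably weakens them, though we don't know whether freezing or age is responsible. Standardising on one stored batch can therefore give you a consistent false negative.

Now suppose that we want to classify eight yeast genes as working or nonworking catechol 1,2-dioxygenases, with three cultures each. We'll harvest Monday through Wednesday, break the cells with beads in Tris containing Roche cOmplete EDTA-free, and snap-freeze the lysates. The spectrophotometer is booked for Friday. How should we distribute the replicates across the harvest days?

Before shuffling anything, notice that all the measurements come after preservation. Replication can't average away damage that every replicate shares. Our lysates are the stored spores, and a gene dismissed as misannotated is the worm wrongly called resistant. Freezing can wipe out a yeast dioxygenase's activity, and even a day's refrigeration can halve it in crude extract.

With spores, going fresh is the remedy. Here you need something more, because that protease inhibitor can leave only around 6% of the activity. We don't know why, and the evidence comes from one enzyme, but any of our eight might share the sensitivity.

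So book the instrument for all three days. Each day, take one fresh culture per gene, plus empty-vector and known-active controls. Lyse cold without cocktail or EDTA, and read promptly at 260 nm with 0.5 mM catechol. Mark any weak result obtained with cocktail as inconclusive, and repeat it this way before you doubt the iron or the annotation.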